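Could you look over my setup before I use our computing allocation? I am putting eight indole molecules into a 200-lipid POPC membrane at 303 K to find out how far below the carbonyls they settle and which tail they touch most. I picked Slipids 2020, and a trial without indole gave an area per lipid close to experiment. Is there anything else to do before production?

Start from the original Slipids. The update improves headgroup and glycerol order, but roughly quadruples sn-1 order error and levels the esters, all without changing area.

Run both without indole. Compare each chain's per-hydrogen order parameters with NMR, watching for spurious gaps above 0.02 between partner hydrogens at sn-1 C2 and C3. Require the sn-1 ester to lie nearer the bilayer center than sn-2, beyond block-averaged uncertainty. Expect both tests to favor the original.

The evidence is limited to pure POPC and the offset is inferred structurally, so confirm tail preferences with both versions.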